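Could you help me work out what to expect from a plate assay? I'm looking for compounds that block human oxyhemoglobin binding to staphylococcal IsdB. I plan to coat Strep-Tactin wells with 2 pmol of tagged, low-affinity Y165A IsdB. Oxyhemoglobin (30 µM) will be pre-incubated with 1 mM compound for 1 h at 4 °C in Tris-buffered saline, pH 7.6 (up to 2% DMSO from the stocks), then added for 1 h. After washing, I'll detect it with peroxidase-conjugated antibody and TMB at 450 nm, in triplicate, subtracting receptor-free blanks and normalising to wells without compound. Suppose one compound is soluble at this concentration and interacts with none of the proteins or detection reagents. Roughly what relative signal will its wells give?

I'll follow the hemoglobin from tube to reading. During pre-incubation, some splits into dimers and a little may oxidise, but this compound affects neither process. The one thing that could differ from the control is DMSO. Could it alter binding? To mimic a hit, it would have to shift occupancy by tens of percent, whereas 2% for these short incubations, starting in the cold, is well below what usually disturbs folded proteins. I'd expect a few percent at most, and matching DMSO in the controls removes even that.

In the well, 30 µM in an assumed 100 µL is 3 nmol against at most 2 pmol of receptor, so nearly all the hemoglobin stays in solution and is discarded. Some sticks to the surface, which the blanks account for. Some bound hemoglobin will leave this weak receptor during washing and antibody incubation, and that loss could be large. But compound and control wells start with the same occupancy and lose the same fraction, so the ratio survives. What remains generates colour through the antibody's peroxidase, with a little from heme itself, again equally in both. The soluble compound has been washed away by then.

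I'd expect a relative signal of about 1.0, or 100% of the no-compound control, within ordinary well-to-well scatter.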